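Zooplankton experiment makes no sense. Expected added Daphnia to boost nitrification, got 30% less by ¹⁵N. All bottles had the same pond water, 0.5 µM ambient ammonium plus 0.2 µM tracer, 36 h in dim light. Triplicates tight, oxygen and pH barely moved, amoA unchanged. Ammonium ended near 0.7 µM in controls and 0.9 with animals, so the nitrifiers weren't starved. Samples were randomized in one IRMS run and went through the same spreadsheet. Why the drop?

The likeliest cause is isotope dilution. Daphnia excrete unlabeled ammonium, so nitrifiers working at the same speed make less ¹⁵N nitrate. If your spreadsheet uses the starting enrichment, about 29%, for every bottle, it will report that as lower nitrification, with unchanged amoA. Triplicates stay tight because they share the bias.

The extra 0.2 µM alone would lower final enrichment to about 22%, and the incubation average by roughly 12%. Explaining the full 30% requires excretion and uptake to have been larger than the net change shows, which is quite plausible over 36 hours with algae present. The controls may be recycling ammonium too.

To check, measure ammonium ¹⁵N in any saved final filtrate and recalculate each bottle using its time-averaged enrichment. If dilution explains everything, final enrichment with animals should be roughly half that in controls, and the corrected rates will converge. They could even reveal the boost you expected. Until then, report apparent rates without claiming inhibition.

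Next time, sample at 0, 3, 6 and 12 hours, measuring concentration and ¹⁵N in both ammonium and nitrite plus nitrate. If ammonium isotopes are impractical at these levels, run parallel ¹⁵N nitrite bottles for each treatment, matching ammonium and nitrite additions in both sets. Follow concentration and ¹⁵N in nitrite and nitrate separately. The supply of unlabeled nitrite gives ammonia oxidation regardless of ammonium labeling, though very slow rates may be undetectable. Or add 5 to 10 µM ammonium tracer to swamp excretion, accepting that this gives potential rates.

Should a gap survive correction, the animals may be grazing particle-bound nitrifiers. Compare live Daphnia with filtered Daphnia water at matched ammonium to separate grazing from chemical effects.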